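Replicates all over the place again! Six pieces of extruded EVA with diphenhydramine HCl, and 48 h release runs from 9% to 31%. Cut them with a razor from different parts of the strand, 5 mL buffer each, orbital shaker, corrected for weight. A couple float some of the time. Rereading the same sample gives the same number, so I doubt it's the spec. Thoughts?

My first suspect is uneven drug loading along the strand, which weight correction can't fix. I agree that the spec is unlikely.

1. Loading can drift because the salt powder separates from EVA pellets during feeding. Mill the polymer, sieve and premix the drug, and discard the start and end of the run. Chopping and re-extruding also helps.
2. The pieces may expose different surfaces. Cut ends can release much faster than the polymer-rich skin, so cut equal lengths with a fresh blade, match diameters and reject pieces with voids.
3. Floating reduces the wetted area. EVA is close to water in density, so a few bubbles will lift it. Degas the buffer and put every piece in a stainless wire sinker.

The quickest check is to assay what's left in those same six pieces. Dissolve each in warm toluene, extract into dilute HCl and read against a drug-free EVA extract and a spiked control. Use HPLC for this, since traces of toluene swamp diphenhydramine's UV signal. Released plus remaining gives each piece's true load, and if the spread collapses on that basis, it's mixing.

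If you've binned them, run three adjacent pieces each from the start, middle and end, all with sinkers. Tight groups that differ implicate the strand, scatter within groups suggests cutting or drug clumps, and agreement throughout points to floating.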